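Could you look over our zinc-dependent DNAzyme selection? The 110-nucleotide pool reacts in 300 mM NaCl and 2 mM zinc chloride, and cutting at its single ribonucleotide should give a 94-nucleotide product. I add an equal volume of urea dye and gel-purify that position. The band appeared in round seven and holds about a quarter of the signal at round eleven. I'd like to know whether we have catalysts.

Establish that the strands are broken first. Your samples retain 150 mM sodium, enough for intact guanine-rich DNA to fold in urea, travel with the product and win the selection.

Elute the band, heat it salt-free and rerun it immediately beside markers. Cut strands stay at 94, whereas intact ones return to 110. If those dominate, restart from an early pool.

From now on, quench with 4 mM EDTA, ethanol-precipitate, rinse with 70% ethanol and resuspend in 7 M urea plus EDTA. After five minutes at 90 °C, load at once, since cooling permits refolding.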